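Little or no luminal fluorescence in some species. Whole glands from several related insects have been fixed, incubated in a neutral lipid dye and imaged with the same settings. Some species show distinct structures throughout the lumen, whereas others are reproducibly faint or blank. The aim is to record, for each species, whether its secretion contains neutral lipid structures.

Open the glands of every faint or blank species and stain again. An intact, fixed wall can block dye in one species while letting it through in relatives, so these species are unknown until their secretion has been exposed. More specimens reproduce any barrier, bright species verify only reagents and imaging, and stained epithelial droplets do not show that dye passed into the lumen.

1. Collect further glands, using mature virgin males for accessory glands. Fixation for 20 minutes in 4% paraformaldehyde is a workable start.
2. Puncture or cut the epithelium. Do the same to a positive species to show that structures survive handling. Do not substitute detergents or solvents, which can remove lipid.
3. Incubate for an hour in LipidTox at 1:50 in PBS. Verify by transmitted light that the contents are still there, then image close to the opening.
4. Examine the lumen by bright-field and differential interference contrast (DIC), including living glands if possible. Crowded, unstained globules suggest poor access, but DIC cannot tell whether they are lipid.
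5. Stain other opened glands for an hour in LysoTracker Deep Red at 1:100. This guards against a failure peculiar to the first dye, although it is not specific for lipid.
6. Score present if luminal structures take up the neutral lipid dye in intact or opened glands. Score absent if exposed contents are negative with both dyes and DIC shows nothing like the structures of positive species. Keep conflicting or intact-only negatives as unknown, and infer no evolutionary loss from them.
7. Report the intact, opened, DIC and second-dye findings for each initially negative species, describing any other material separately.

Clear positives need no opening. Absence means no detectable neutral lipid structures, so polar or finely dispersed lipid remains possible. Little is known about the frequency or nature of the barrier, but you can check your own species by staining intact and opened glands side by side.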